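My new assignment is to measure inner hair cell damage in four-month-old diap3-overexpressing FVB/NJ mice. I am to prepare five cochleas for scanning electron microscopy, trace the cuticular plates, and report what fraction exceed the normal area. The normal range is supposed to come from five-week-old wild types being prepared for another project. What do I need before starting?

Above all, I need four-month-old wild types from our colony, processed alongside the mutants. By that age, wild-type plates in one FVB/NJ colony are enlarged and bear a knob, and tracing their area won't distinguish them from diap3 swelling. That might be aging, or a disorder tied to strain or housing. Either way, a five-week standard could make me blame the transgene for something shared.

I'll score blind, with one column for plates and another for bundles. If many control plates exceed my cutoff, I won't call mutant plates damaged on size alone.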